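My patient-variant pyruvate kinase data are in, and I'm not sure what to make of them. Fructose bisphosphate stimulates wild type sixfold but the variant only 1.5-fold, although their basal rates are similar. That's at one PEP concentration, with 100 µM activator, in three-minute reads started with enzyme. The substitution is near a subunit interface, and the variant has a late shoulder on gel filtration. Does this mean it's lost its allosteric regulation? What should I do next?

Not necessarily. The response is smaller under these conditions, but one PEP and one FBP concentration can't distinguish lost coupling from weaker activator binding or an unstable tetramer. Given the interface position and late shoulder, my bet is that the variant partly dissociates, especially on dilution into the assay.

Test that first by measuring specific activity over a tenfold or wider range of enzyme concentrations, with and without FBP, alongside wild type. Include 0.1 mg/mL BSA and keep any coupling enzyme in excess. Activation that recovers with more protein points to an assembly defect.

Also compare your enzyme start with a 10-minute preincubation with and without FBP, started with PEP, and inspect the traces for lags or decay. The variant might activate slowly, which a three-minute read would underestimate. If the stimulated rate rises, extend the preincubation until it plateaus. Check that the basal rate holds steady, since its decay would inflate the fold activation.

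Next, run PEP curves from about 0.02 to 10 mM at saturating ADP, with and without FBP, fitting Vmax, half-saturation and the Hill coefficient. FBP mainly lowers the PEP requirement, so fold activation depends heavily on where you measure. Then titrate FBP from submicromolar to 1 mM at subsaturating PEP. Full activation at higher FBP suggests weaker binding, whereas a smaller PEP shift at saturating FBP, regardless of protein concentration or preincubation time, supports impaired coupling.

Finally, repeat gel filtration at two loadings, with and without FBP, and check the shoulder by SDS-PAGE for proteolysis. For now, report "reduced FBP activation under the conditions tested".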